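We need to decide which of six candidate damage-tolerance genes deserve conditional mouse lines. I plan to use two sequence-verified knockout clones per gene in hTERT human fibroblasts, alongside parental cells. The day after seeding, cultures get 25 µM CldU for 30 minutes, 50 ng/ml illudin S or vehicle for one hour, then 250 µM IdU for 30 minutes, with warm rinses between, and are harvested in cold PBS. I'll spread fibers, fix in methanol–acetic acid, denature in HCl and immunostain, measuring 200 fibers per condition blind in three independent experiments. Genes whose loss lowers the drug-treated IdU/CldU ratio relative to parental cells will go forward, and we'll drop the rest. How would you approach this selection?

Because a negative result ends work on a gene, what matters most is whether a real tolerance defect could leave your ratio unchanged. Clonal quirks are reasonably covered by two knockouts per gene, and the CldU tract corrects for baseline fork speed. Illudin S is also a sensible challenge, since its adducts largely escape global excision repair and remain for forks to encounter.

Which assumption is still untested, then? You have no culture known to be defective, so nothing establishes that this dose and schedule can reveal a defect. The drug has to enter cells and be converted to a reactive form, and forks must then meet enough adducts to shorten a 30-minute tract. If that has not happened when IdU goes in, knockouts will resemble parental cells however many fibers you count.

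How long it takes cannot be worked out from the protocol. The response to illudin S has been found experimentally to be slow: straight after a one-hour treatment, even tolerance-deficient fibroblasts have only slightly shortened tracts, and the defect becomes clear after roughly three further hours without drug. Your schedule reads out at the early point, so it risks rejecting good candidates.

I would keep the dose and add a three-hour interval free of drug and label between washout and IdU, including in the vehicle controls. The two colours will no longer reliably belong to the same fork, so compare their length distributions within each culture. As the timing rests on limited evidence and may vary between lines, also run polymerase κ-depleted cells at zero and three hours. Make the selection from the delayed measurements, once that control shows clear shortening relative to parental cells.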